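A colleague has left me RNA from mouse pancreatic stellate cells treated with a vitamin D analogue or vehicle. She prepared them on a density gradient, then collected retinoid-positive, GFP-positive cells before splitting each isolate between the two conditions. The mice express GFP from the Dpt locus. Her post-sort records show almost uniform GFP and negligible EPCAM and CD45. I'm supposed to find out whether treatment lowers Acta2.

I can run the ordinary qPCR comparison. With only a gradient and a retinoid gate, I'd worry about mesothelium slipping through, and I'd check Msln, Upk1b and GPM6A against fibroblast markers before considering SCA1 selection. But her GFP reports Dpt, which the fibroblasts express and mesothelium lacks, so her sort has already separated them. I'll normalise Acta2 to stable reference genes, compare treatment with vehicle within each isolate, and read a consistent decrease as a response of the stellate cells.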